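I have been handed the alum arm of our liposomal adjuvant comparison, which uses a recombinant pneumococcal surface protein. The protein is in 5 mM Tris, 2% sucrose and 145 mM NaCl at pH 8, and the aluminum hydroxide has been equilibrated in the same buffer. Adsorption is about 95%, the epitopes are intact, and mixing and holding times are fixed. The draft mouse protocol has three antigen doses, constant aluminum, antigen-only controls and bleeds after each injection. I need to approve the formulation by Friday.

My first question is whether this benchmark could be unfairly weak. That can happen when someone picks a buffer for its adsorption and ends up with little besides dilute Tris and sugar. The protein binds beautifully, yet the antibody response may be poor, and the competitor gets undeserved credit. The evidence for this is limited, but checking takes a minute.

What counts is the mixture in the syringe. Using I = ½Σcz², with c for concentration and z for charge, I get 145 mM from NaCl and roughly 2.5 mM from Tris. Sucrose is uncharged. A gel supplied in water would pull that total down, but ours is already in the same buffer, so mixing leaves it just under 150 mM.

That is near physiological, and the concern does not apply. I have no reason to add salt or spend mice on another buffer arm. The protein binds and keeps its epitopes under the conditions we will inject, and the design already compares responses across doses and bleeds. I will approve the formulation as written.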